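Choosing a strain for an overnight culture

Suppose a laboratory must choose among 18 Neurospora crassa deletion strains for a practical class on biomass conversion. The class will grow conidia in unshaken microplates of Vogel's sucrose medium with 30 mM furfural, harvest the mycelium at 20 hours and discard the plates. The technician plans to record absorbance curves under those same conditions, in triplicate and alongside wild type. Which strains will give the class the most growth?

A growth assay should match the use to which its answer will be put. When the aim is to find every furfural-sensitive mutant of N. crassa, a short liquid assay is insufficient. A deletion strain can do about 40% worse than wild type on agar at 60 mM and still look normal in static microplates. A gene search therefore needs both formats and several doses before any strain is dropped.

Here, however, the cultures end at 20 hours, and they grow in the same medium, vessel and dose as the test. Early submerged growth is the very trait being chosen. A strain that would struggle after several days on agar will serve the class perfectly well, so finding that defect could not alter the choice.

Inoculate equal numbers of conidia, subtract blanks containing 30 mM furfural, and record lag and final absorbance. Compare absolute growth, since the class needs plenty of mycelium. Rank the strains by their mean 20-hour readings and choose the best consistent growers from the microplates alone.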